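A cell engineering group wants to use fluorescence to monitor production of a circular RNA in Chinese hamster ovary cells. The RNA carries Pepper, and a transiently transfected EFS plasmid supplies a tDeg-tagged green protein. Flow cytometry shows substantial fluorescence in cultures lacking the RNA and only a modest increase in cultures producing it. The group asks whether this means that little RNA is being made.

How do such data arise? When synthesis exceeds degradation, unbound reporter accumulates, so even abundant RNA can produce little contrast.

Isn't EFS moderate enough? It may not be. In transiently transfected HEK293T cells, expect around twofold activation with EFS, tenfold with UbC and sixfold with the weaker, signal-limited miniCMV. That ranking is lightly supported and may differ in hamster cells.

What should the group do? It should test all three promoters with comparable Pepper expression, divide mean fluorescence with Pepper by that without, and select the largest ratio offering a nearly dark control and usable brightness.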